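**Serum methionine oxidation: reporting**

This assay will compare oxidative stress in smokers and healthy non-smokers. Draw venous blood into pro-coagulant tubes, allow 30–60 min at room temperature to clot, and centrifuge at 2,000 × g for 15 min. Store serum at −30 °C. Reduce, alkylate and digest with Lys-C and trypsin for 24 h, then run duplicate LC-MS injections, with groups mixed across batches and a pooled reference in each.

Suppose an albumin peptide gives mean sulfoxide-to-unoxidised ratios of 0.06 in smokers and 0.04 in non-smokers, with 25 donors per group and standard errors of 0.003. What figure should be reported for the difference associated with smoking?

The clotting wait deserves a thought, because activated blood cells can release oxidants and smokers tend to have more neutrophils. To explain your result, though, that wait would have to oxidise nearly an extra 2% of this albumin site in smokers. With albumin at roughly 600 µM, that means about 10 µM of additional sulfoxide at one position within an hour. Methionine reacts slowly with peroxide, red cells remove peroxide efficiently, and serum contains many competing scavengers. An effect that large is unlikely during routine clotting.

Storage and the 24-hour digestion may add some sulfoxide too. Provided that storage times are comparable, this should affect both groups similarly, and your mixed batches and pooled reference guard against drift. A shared background would leave the absolute difference almost unchanged while reducing the fold difference, so the figures are best described as measured ratios.

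The difference is 0.06 minus 0.04, or 0.020. Taking the standard errors as being across donors, its standard error is the square root of the sum of their squares, about 0.0042.

I would report that the sulfoxide-to-unoxidised ratio was 0.020 higher in smokers, with a 95% confidence interval of about 0.011 to 0.029 and 25 donors per group. That is a 1.5-fold ratio, or 50% higher, with an approximate interval of 1.25 to 1.8-fold. Present it as an association with smoking at this albumin site, with no correction for clotting time.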